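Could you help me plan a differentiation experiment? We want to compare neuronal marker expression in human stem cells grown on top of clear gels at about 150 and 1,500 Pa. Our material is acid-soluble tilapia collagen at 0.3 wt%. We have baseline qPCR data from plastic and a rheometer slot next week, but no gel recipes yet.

Secure the stiffness contrast before committing cells. Crosslink the acidic collagen directly, without neutralizing buffer, using final concentrations of 22 mM EDC plus 2.2 mM NHS for the soft arm and 100 mM plus 10 mM for the firm arm. Preserve that 0.1 molar ratio, because the familiar 0.5 makes stiffness harder to predict. Pushing the doses outward gains little: gels are unstable at 10 mM EDC, and stiffness flattens above 100 mM. These recipes may shift with your lot, so use next week's slot to confirm both moduli.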